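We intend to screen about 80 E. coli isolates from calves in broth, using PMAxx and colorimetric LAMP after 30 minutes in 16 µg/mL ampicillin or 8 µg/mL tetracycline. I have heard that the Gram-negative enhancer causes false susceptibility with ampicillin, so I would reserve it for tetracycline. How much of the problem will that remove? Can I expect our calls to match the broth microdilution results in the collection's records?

Your reference results come from old records, which affects how much agreement you can expect. Even with the right treatment for each drug, allow for roughly one call in eight to disagree, including some false susceptible calls. Changes in the isolates or errors in the reference could contribute, so that figure is not purely the assay's error rate, and I cannot say what fraction of errors your change will remove.

The change itself is right. Enhancer drops ampicillin-exposed resistant cells to the heat-killed level, and dye alone restores their separation from susceptible cells. Tetracycline needs the enhancer, because susceptible cells otherwise read as resistant. This holds at your settings for resistant 22-4183 and susceptible ATCC 25922, although either effect could vary by isolate.

Use 25 µM PMAxx throughout, with 1× enhancer only after tetracycline. Put drug-exposed resistant and susceptible strains in each run, since live and heat-killed controls cannot reveal these failures. Report the screen as presumptive, and settle disagreements with fresh broth microdilution.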